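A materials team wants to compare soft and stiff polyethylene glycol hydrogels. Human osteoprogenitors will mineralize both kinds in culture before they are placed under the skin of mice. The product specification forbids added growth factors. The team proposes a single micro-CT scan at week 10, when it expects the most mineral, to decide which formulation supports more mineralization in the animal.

**Why might week 10 be a poor choice?**

In the related GelMA system, gels mineralized by human osteoprogenitors lose their mineral under mouse skin and form no bone without added BMP-2. Their signal lasts about three weeks and is gone by roughly five. Persistence in polyethylene glycol is untested, so the team should plan for a similar decline, which would leave both groups blank.

**What would normally be done?**

Each 65 µL gel would receive a starting dose of 22.5 µg BMP-2 in 40 µL fibrin glue at implantation. In GelMA, this gives growing mineralized volume and bone with marrow, whereas mineralizing treatment in culture does not make the mineral last. The specification rules this remedy out.

**How should the team choose its endpoint?**

It should scan a few implants of each formulation at baseline and weekly through week 10 at a fixed threshold. It should expect a fading signal, and the first thing to try then is to finish before the decline. The team should provisionally book the main comparison for week 3, bring it forward if the pilot fades sooner, and report the result as mineral volume rather than bone.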